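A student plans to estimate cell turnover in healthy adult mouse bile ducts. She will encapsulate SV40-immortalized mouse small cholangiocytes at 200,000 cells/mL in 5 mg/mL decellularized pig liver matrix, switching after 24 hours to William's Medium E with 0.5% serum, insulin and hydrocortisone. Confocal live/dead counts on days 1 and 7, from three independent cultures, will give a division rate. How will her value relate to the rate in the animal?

Let's imagine that the cells stay viable, the three cultures agree, and the number still turns out to be wrong for the mouse. Working backwards, we reach something all the cultures share, which is the cell line.

We might first suspect that immortalization has erased cholangiocyte identity. Such lines generally retain biliary markers and can form polarized, duct-like structures, so wholesale loss is unlikely. More importantly, perfect marker staining would not validate a division rate.

The larger problem is what SV40 large T antigen does. It disables the Rb family and p53, removing the brakes on the very process she wants to measure. Healthy adult cholangiocytes are mostly quiescent, with replacement on a rough timescale of months or longer. Low serum and a soft liver matrix may slow the line, but they restrain division largely through the checkpoint that T antigen bypasses, and insulin still supports growth. For illustration, just one doubling between days 1 and 7 gives us about 0.12 divisions per cell per day. Replacement every hundred days gives 0.01, so even sluggish growth in culture would be roughly tenfold too fast.

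We should also ask what the counts measure. Two live/dead snapshots give net accumulation and miss cells that died and disintegrated in between. This understates divisions in the gel, but is unlikely to offset so large a gap. Even a flat count would not establish quiescence, because division and death could be balanced, as they are in a healthy duct.

We should expect her value to greatly overestimate turnover in the animal, plausibly by an order of magnitude or more, with no dependable conversion factor. She can report it as net growth of an immortalized line in liver matrix. For physiological turnover, she should use cumulative EdU or BrdU labelling in healthy adult mice and score labelled nuclei among CK19-positive duct cells.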